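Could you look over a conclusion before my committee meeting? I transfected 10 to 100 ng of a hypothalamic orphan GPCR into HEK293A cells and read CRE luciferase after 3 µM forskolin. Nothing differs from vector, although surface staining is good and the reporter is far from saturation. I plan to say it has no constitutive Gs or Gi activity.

For now, say "no net change at 3 µM." A receptor driving both pathways can look silent even with an unsaturated reporter.

Rerun your doses at 0, 3 and about 50 µM forskolin, dividing each reading by identically treated vector. Gs shows best at the bottom of that range and Gi at the top. Then remove each in turn at 3 µM. A rise above matched vector after pertussis toxin blocks Gi/o points to Gs, while suppression in Gαs/olf knockouts points to Gi. Check both manipulations with known constitutive receptors, since knockout can sharply weaken forskolin's effect.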